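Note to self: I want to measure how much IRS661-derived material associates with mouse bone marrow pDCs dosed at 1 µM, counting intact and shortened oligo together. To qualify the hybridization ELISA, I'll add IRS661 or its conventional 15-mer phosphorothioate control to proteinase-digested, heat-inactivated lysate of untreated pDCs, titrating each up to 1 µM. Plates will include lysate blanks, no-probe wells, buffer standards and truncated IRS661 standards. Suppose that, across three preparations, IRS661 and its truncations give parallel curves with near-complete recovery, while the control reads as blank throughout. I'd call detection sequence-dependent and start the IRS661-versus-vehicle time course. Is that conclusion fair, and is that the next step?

The control shares IRS661's phosphorothioate backbone, so if that chemistry were sticking to the plate or detection reagents and generating signal, a titration up to 1 µM should reveal it. It stays blank across three preparations. Lysate blanks and no-probe wells cover cellular background and probe-independent binding, while parallel curves with near-complete recovery argue against meaningful matrix interference.

Could the control be blank merely because it is shorter? It is not a length-matched scramble, but shortened IRS661 is detected well, and fifteen bases are ordinarily ample for hybridization when a complementary sequence is present. Lack of complementarity is the reasonable explanation. This does not establish single-base discrimination, but cells given only IRS661 or vehicle contain no competing synthetic oligo to distinguish. A new scramble would not change the next experiment.

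What about IRS661 pairing with itself? Its self-complementarity could compete with probe binding, yet the standards already give usable curves in the relevant lysate. Detecting truncations would be a defect in an assay for intact drug, but here it is intended. Fragments too short to hybridize will escape, so the quantity measured is hybridizable IRS661-derived material.

Does spiking after digestion leave an important gap? It tests detection in the finished lysate and does not directly test release from dosed cells. However, protein binding is the main expected obstacle to release, and proteinase digestion addresses it. Phosphorothioate DNA should tolerate that treatment and ordinary heat inactivation, and no extraction or purification step is described in which it would be lost. I see no specific reason to expect a loss large enough to justify another qualification round.

Surface-bound oligo will be counted alongside internalized oligo. That would undermine a claim about endosomal delivery, but both belong in a measurement of cell association. Nor does the blank control show that association itself depends on sequence, which I am not claiming.

Calling detection sequence-dependent is fair on these results, and I would start the IRS661-versus-vehicle time course as planned.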